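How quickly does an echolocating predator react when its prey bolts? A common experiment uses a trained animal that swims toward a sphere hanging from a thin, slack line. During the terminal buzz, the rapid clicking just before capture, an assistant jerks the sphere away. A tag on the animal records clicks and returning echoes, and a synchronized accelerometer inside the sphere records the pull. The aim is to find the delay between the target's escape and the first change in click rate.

Time the escape from the echoes the animal receives. Bandpass the tag audio around the click frequencies, take the Hilbert envelope, and plot the segment after each click as a column in decibels, with range = sound speed × echo delay / 2. In this echogram, a target that outruns the animal traces a V. Set time zero at the apex, where range stops falling and starts rising, and reject gradual or obscured turns.

The accelerometer starts too early because the line first tightens and rotates the sphere, which barely alters the echo. This lead can be about 100 ms, enough to double the apparent latency. It depends on the rig, so measure your own. Use the sensor for pull strength, expressed as root-mean-square acceleration, with gravity removed, over the 500 ms after the first transient.

Latency is the first 50 ms bin after the apex in which the proportion of lengthening click intervals exceeds chance. Because the apex slightly follows the first translation, also report latency from the first slope change if responses appear at or before zero.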